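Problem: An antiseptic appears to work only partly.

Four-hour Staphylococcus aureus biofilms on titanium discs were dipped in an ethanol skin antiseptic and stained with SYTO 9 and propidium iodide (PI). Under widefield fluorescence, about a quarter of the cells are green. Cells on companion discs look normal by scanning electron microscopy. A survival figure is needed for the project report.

Possible cause: Some green cells may be damaged and apparently devoid of nucleic acids. PI finds nothing to bind and leaves their rim-bound SYTO 9 in place, producing rings that blur into dots. Normal surface appearance does not exclude damage.

Remedy: Quote one quarter as the survival ceiling and three quarters as the damage floor, unless extracellular PI staining is widespread. This effect is not found consistently across laboratories, so inspect your green cells by structured illumination. Move hollow ones into the damaged count, recalculate, and confirm survival with colony counts.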